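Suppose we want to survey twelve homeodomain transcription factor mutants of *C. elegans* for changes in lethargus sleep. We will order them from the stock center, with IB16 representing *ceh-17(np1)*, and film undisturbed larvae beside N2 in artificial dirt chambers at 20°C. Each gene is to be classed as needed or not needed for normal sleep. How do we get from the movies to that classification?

Begin with how a recording arises. A worm alternates between motion bouts of length M and sleep bouts of length S, so the fraction of lethargus spent asleep is approximately

F = mean(S) / [mean(S) + mean(M)].

Two things follow. First, the whole genome sets these means, so

F(stock) − F(N2) = effect of the mutation in N2 + effect of the stock's background on the mutant.

A difference near zero can therefore come from opposing terms, as it does in IB16. Its total looks normal, yet outcrossed *np1* worms have shorter sleep bouts, longer motion bouts and less quiescence.

Second, shuffling the sleep bouts leaves F unchanged, so a total discards any dependence of sleep on the preceding activity. To recover that dependence, fit S = a + bM to consecutive bouts. Wild type has a positive b, a sign of homeostasis. Neither IB16 nor outcrossed *np1* shows detectable lengthening.

Estimating b needs only the movies, while replacing a background takes generations, which sets the order of work.

1. Type mutant and control by allele-specific PCR for *fln-2(ot611)*, a nonsense allele present in IB16.
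2. Take a frame every 2 seconds, and score movement below 1% of body size as quiescence.
3. Call quiescent runs over 6 seconds sleep bouts, and everything else motion bouts.
4. Pair each S with the M before it. Test whether b is positive and whether it differs from wild type, allowing for repeated bouts within each worm.
5. If *ot611* is present, or b is flat despite normal totals, backcross to a wild type without *ot611*, retaining *np1* and losing *ot611*.
6. Record wild type, stock and outcrossed line together.

Why does the stock pass one test and fail the other? Its background suppresses the loss of quiescence without restoring the link between bouts. The responsible variant may or may not be *ot611*, so a negative PCR cannot clear a strain. Leave *ceh-17* out of the "not needed" class, and take its survey total from the outcrossed line.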